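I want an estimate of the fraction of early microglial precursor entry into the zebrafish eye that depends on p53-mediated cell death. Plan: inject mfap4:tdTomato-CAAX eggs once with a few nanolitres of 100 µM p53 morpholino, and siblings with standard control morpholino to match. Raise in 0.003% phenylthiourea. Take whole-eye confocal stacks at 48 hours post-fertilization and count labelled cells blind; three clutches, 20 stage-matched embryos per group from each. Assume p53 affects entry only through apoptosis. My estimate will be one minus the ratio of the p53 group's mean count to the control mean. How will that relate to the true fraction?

My first question is whether one injection lasts long enough. A few nanolitres at 100 µM is roughly 2 to 4 ng of morpholino, which is an ordinary working dose for p53. Morpholinos resist degradation, the embryo gains little total volume over this period, and knockdown generally holds for two to three days. Precursors enter the eye mostly during the second day, so the window is covered. Any residual p53 activity would pull the estimate down: if knockdown removed 85% of the relevant death and entry responded proportionally, a true fraction of 0.50 would read as about 0.43. Hiding the dependence altogether would take near-complete failure, which seems unlikely this early. Death that is independent of p53 would persist, but that properly falls outside the fraction being estimated.

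Next I ask whether the control represents normal entry. Some morpholinos provoke p53-dependent neural apoptosis, and that error would not cancel, because it would attract extra precursors in controls while being suppressed in the p53 group. However, this toxicity depends on sequence and dose, and the standard control at a few nanograms is usually benign. I would expect little inflation. Injection, phenylthiourea, clutch and stage are otherwise matched.

I also wonder whether cells present at 48 hours fairly represent cells that entered. Division or departure would have to differ appreciably between groups to distort the ratio. So soon after colonization begins, there has been little time for either, and a shared proportional effect would cancel.

Given the assumption that p53 acts only through apoptosis, I expect one minus the ratio to be a reasonable estimate of the true fraction up to 48 hours, probably a little low because knockdown is incomplete. I would run it as planned, and TUNEL staining of spare siblings would show how far retinal death actually fell.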